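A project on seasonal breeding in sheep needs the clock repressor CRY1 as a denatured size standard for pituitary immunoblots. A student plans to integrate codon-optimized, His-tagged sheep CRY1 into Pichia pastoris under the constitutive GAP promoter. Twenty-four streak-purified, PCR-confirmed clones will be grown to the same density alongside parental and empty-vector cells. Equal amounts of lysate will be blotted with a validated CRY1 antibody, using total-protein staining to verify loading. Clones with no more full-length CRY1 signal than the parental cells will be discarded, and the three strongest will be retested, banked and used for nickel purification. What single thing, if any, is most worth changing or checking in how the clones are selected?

We need a clone that makes enough full-length CRY1 to give a recognizable band on a denaturing gel, so we can judge each risk against that. The GAP promoter keeps expression on throughout growth, and any burden from CRY1 could favor cells that make less of it. But we are measuring the protein directly in streak-purified clones, then retesting and banking the best, so poor or quickly lost expression should show itself. Yeast also lacks the CLOCK and BMAL1 partners through which CRY1 normally represses transcription.

Could the antibody be seeing something else? Cryptochromes are related to photolyases, so a cross-reacting yeast protein is conceivable, and the vector and its selection marker could alter the background. The parental and empty-vector lanes cover those possibilities. Matched culture density and total-protein staining likewise keep us from mistaking a heavily loaded lane for a good producer.

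Next we can ask what the construct does to the product. Codon optimization may change translation speed and folding, but it preserves the amino acid sequence, and we are going to denature the protein anyway. Even aggregated material can be purified on nickel in urea. A short His tag adds roughly a kilodalton to a protein of about 66 kDa and may shift its migration slightly, but it does so in every clone and has no bearing on their ranking. The tag could be clipped off without an obvious change on a CRY1 blot, although the nickel step would reveal that promptly, and we need very little intact protein for immunoblots. Larger truncations are already excluded by scoring only the full-length band.

The screen therefore measures the property we need, with controls for the plausible false positives. There is little risk of choosing unsuitable clones, and we can go ahead with the selection as planned.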